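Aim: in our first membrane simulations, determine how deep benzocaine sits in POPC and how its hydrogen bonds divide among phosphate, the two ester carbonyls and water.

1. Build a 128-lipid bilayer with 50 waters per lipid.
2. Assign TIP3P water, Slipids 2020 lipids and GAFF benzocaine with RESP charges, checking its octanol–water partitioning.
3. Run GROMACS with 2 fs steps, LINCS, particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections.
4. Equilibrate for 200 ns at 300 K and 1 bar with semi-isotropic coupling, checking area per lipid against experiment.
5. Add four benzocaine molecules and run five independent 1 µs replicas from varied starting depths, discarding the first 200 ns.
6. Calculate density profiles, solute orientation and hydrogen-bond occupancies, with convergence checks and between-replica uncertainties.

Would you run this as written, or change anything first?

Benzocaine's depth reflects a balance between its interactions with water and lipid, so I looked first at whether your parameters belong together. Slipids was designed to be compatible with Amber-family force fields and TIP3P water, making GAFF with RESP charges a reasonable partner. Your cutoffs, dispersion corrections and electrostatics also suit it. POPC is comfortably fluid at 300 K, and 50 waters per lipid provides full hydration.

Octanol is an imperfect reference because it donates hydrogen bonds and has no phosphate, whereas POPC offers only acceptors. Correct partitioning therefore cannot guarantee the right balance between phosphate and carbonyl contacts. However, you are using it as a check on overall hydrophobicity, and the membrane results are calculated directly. Those results depend on where the lipid model places its acceptors, so does Slipids 2020 position the two esters correctly? Area per lipid cannot tell you, and neither can general reasoning. Testing of this release, though limited so far, indicates that its better headgroups come with poorer upper sn-1 order in POPC and overlapping ester depths. The original parameters keep sn-1 deeper, as expected structurally. Overlap could bias the very carbonyl split you want.

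The smallest check uses your solute-free 200 ns run. From its equilibrated part, calculate each ester's mean distance from the bilayer centre. If sn-1 is closer by more than the block-averaged uncertainty, the expected offset is present and this concern recedes. If they coincide, as I expect, the backbone geometry is suspect however good the area looks.

Make that check before adding benzocaine. On finding overlap, switch to original Slipids, confirm the offset over another 200 ns and run your five replicas there, reporting detailed glycerol contacts as uncertain.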